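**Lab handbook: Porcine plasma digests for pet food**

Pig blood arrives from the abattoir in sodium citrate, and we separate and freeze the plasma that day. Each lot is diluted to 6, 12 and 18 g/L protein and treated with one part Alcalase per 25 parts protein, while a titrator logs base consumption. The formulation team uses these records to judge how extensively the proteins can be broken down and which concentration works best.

The citrate and blood salts are still in this plasma, so every dilution carries the same amount per unit of enzyme. In bovine plasma, dialysable material can lower measured hydrolysis by a third or more, even in dilute runs. That size is not established for pig plasma, so check it as follows.

1. Set aside untreated plasma, because you need a comparison from the same lot.
2. Dialyse the remainder cold against distilled water in 14 kDa tubing, which retains the main proteins.
3. Renew the bath until it stays near 1 µS/cm, showing that salts have largely stopped emerging.
4. Assay protein again before calculating dilutions and doses, because dialysis alters its concentration.
5. Digest both materials at 6 and 18 g/L, so that you can compare level and slope. A slope that dialysis removes is not evidence of substrate inhibition.
6. Verify any gap with a free amino group assay, since titration can introduce artefacts.

Do not single out citrate without adding it back to dialysed plasma. If production will use untreated plasma, give the formulation team the untreated values.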